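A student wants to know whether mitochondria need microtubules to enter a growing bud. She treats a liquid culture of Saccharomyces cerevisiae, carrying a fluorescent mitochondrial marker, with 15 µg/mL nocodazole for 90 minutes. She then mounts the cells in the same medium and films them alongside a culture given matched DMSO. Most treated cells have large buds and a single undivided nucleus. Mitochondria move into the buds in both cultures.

Question 1. When can continued movement in nocodazole be misleading, and does that concern apply here?

Answer. It misleads when microtubules survive and keep carrying cargo. This is a particular risk when a yeast dose is borrowed for a filamentous fungus that is filmed within minutes of mounting. Podospora anserina needs about 350 µM for immediate depolymerization, with bundles persisting at 175 µM. Such work should start with a 33 mM stock and a titration into the hundreds of micromolar against fluorescent tubulin. This student, however, is using budding yeast itself. Her 15 µg/mL is about 50 µM, the established dose, given with ample time to act. The large buds and undivided nuclei are the expected response, so she should keep her protocol.

Question 2. How should she complete the experiment?

Answer. She should follow the usual steps.

1. Dilute the drug freshly, check for crystals, and keep DMSO equal in both cultures.
2. Keep the drug in the mounting medium so that microtubules cannot regrow.
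3. Confirm their loss with routine tubulin staining or a reporter, ideally in the filmed cells.
4. Score the fraction of cells with mitochondria moving into the bud, and the speed of that movement, over whole recordings. Compare cells with similar bud sizes, since the drug arrests the cell cycle.
5. Repeat with independent cultures, and test actin separately with latrunculin.

Question 3. What may she conclude, and how widely does it apply?

Answer. With the routine tubulin check passed, she can accept the straightforward reading that mitochondria enter buds without microtubules under these conditions. Raising the dose sevenfold would only invite precipitation and toxicity. The high Podospora requirement rests on thin evidence, and findings elsewhere are mixed, so it is no general rule. Anyone moving to another organism or a shorter exposure should check the dose by imaging tubulin.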